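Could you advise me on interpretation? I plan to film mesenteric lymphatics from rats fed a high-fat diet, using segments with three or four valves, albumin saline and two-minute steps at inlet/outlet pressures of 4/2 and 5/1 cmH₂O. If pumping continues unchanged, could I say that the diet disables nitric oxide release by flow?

You would be inferring absence from one narrow range of stimulus, and a capable system gives nothing until its threshold is crossed. Clusters of the enzyme CaMKII beta, for instance, are missed by a spin that collects the alpha form, probably because they are smaller or less dense. Your long segments probably resist flow enough to keep shear too low, so the diet would be blamed unfairly.

Healthy vessels of that length rarely respond at those pressures either. Use two-valve segments, which usually do, and include rats on a normal diet. Most long segments also respond with 1 mM luminal L-arginine, but it often defeats the nitric oxide synthesis blocker L-NAME at 100 µM. Keep any blockade to separate, unsupplemented vessels.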